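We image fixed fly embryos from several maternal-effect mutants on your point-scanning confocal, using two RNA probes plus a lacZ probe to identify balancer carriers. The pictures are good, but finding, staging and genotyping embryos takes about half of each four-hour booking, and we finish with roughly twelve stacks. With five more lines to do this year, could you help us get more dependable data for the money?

Yes, the biggest saving is to choose embryos before your confocal booking. Mount them in rows, then stage and genotype them on a widefield microscope using DAPI and lacZ, recording positions against two slide marks. Alternatively, start with a quick 10x confocal tile scan. Queue the chosen positions as automated stacks, which could bring you to around twenty per session.

For dependable comparisons, fix the stage window and imaging settings, include controls in each staining batch, and use at least three independent collections. Only call embryos lacZ-negative when same-stage siblings stain clearly and in the expected proportion, since a maternal mutation may reduce reporter expression. If too few stain, validate another marker or record zygotic genotype as unknown. If the phenotype depends solely on the mother's genotype, you can skip embryo genotyping.

Bring an existing slide to your next booking so we can test the position transfer and see whether less averaging or shallower stacks give the same measurements.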